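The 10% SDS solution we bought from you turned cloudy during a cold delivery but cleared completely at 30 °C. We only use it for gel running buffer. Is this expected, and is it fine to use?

Yes, this is expected, and it is fine to use. SDS comes out of solution below about 15 °C and redissolves unharmed on warming, so a bottle that has cleared completely will work normally in running buffer.

- Invert the bottle gently several times before use, since the concentration can be uneven after the crystals dissolve.
- Store it at room temperature, away from the fridge and cold draughts.
- If it clouds again, warm it at 30 to 37 °C until clear before measuring any out, or you may take the wrong amount of SDS.

For the usual 0.1% in running buffer, use 10 mL per litre, adding it last to limit foaming.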